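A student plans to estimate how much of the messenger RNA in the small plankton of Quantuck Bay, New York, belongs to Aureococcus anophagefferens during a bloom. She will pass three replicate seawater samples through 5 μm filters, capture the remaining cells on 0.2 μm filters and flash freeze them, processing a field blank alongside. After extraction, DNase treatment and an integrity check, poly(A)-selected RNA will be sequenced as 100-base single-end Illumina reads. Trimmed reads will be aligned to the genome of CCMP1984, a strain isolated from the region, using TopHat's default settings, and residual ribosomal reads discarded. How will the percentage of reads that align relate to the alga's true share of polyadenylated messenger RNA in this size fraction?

My first question is whether wild cells resemble CCMP1984 closely enough, since TopHat's defaults allow only two mismatches per read. As a rough calculation, 0.5% combined divergence and sequencing error would lose 1–2% of the alga's 100-base reads, 1% would lose 8%, and 2% would lose a third. The reference would therefore matter greatly only at around 2% divergence or more. For expressed sequence from the same species and region, I expect the lower end. Assembly gaps, genes missing from this strain and missed splice junctions will lose some additional reads.

Could other plankton inflate the count? The same strictness works in her favour here, because other genera rarely match at 98% over 100 bases, even in conserved protein-coding genes. Ribosomal RNA is the main exception, and she is discarding it.

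I therefore expect the aligned percentage to be a reasonable, somewhat low estimate of the alga's true share of polyadenylated messenger RNA in this fraction, provided ribosomal reads leave both the numerator and the denominator. As a rough illustration, a true share of 50% might appear as 40–48%. She can use the plan as it stands and report the figure as a conservative estimate.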